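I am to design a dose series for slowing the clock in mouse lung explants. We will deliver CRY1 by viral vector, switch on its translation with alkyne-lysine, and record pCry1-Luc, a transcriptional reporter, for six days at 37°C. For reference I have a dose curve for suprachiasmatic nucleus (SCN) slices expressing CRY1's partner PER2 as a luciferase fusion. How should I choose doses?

That curve describes a machine with a label fixed to one of its working parts. Added bulk can change how a molecule holds its partners, and the change may show only when something else is altered too. I remember this from protein pairs that bind in two orientations: a dye leaves both visible, but dye plus a weak mutation can erase one, so the mutation gets credit for too much.

My dye would be the luciferase on PER2, and my second alteration the extra CRY1. Nothing in that analogy gives me a direction, and altered PER2–CRY1 binding is only a possibility. But if the fusion line is less sensitive, I could discard useful low doses.

In SCN it is less sensitive. With pCry1-Luc and native PER2, period lengthens up to twice as much at 5–10 mM, and by nearly an hour at 1 mM, where PER2::Luc barely responds. For lung I can only suspect the same. I will therefore pilot vehicle, 1, 5 and 10 mM in lung from both lines, using one virus batch, and choose the final doses from the pCry1-Luc results. The 1 mM group stays unless those explants show it to be inactive.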